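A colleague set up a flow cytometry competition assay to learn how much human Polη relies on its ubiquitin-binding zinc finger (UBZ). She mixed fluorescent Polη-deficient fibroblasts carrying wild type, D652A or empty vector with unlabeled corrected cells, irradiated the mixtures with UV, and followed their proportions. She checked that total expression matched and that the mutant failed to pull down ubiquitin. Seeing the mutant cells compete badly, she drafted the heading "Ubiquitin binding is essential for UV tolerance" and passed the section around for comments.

The heading goes beyond what these constructs can show. UBZ point mutants can accumulate poorly on chromatin and protect cells much less than a nuclear-targeted Polη with no UBZ at all. Her expression and pull-down checks would both pass even if the altered finger were doing harm of its own.

The most useful addition is therefore Polη 1–511, with a C-terminal nuclear localization signal replacing the native one. Because this also lacks the PCNA-binding box PIP2, its proper comparator is full-length protein with only PIP2 mutated, which should rescue about normally.

Good rescue by the truncation would not make the UBZ irrelevant, since the remaining PIP boxes may cover for it. She should change the conserved hydrophobic residues to alanine in all three boxes of the full-length protein, and in PIP1 and PIP3 of the truncation. If the shorter protein then protects less, a UBZ contribution is supported.

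Every construct needs fractionation from unmixed cultures, both irradiated and untreated. She should extract with mild detergent, digest the pellet with micrococcal nuclease, and blot whole-cell, soluble, chromatin and insoluble samples. Scoring foci would mislead, because PIP2 mutants reach chromatin and rescue without forming them.

She can then repeat the competition across UV doses using stable pools with comparable expression. Counting beads will let her convert proportions into survival relative to unirradiated cultures. With the dose leaving 37% survival, the fraction of rescue lost is (wild type − construct)/(wild type − vector).

If D652A is scarce on chromatin and loses more than the truncation, her estimate should be the truncation's loss minus the PIP2 mutant's, and it will probably be partial. Agreement between the designs, with normal chromatin levels, would strengthen her attribution. Either way, she should note that truncation also removes RAD18-binding, REV1-binding and regulatory sites. The point mutants' extra defect remains unexplained, and its size in competition assays needs measuring.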